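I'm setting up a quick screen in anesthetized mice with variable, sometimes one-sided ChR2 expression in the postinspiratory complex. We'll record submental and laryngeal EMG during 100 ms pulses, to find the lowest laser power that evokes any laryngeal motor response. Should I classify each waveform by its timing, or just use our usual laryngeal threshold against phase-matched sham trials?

Patchy access to a coordinating circuit can produce activity that resembles a complete behavior without being one. In this preparation, sparse, uneven expression can drive both muscle groups in reversed order for the length of the pulse, possibly by partly engaging the swallow generator. Anyone counting swallows needs a separate category for that.

For it to mislead you, however, your answer would have to depend on the type of response, and you are asking about any laryngeal response at all. Swallows, reversed mixed bursts and plain laryngeal activation all qualify. Some of your mice may well show the reversed pattern, but relabeling those trials couldn't move the minimum power. Use your usual threshold against the sham trials.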